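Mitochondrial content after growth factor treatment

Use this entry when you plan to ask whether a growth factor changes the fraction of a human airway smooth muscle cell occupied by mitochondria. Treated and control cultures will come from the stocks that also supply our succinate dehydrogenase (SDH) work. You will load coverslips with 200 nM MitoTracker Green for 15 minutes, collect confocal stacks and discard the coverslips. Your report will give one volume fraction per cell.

Stain as usual. This loading becomes a problem when SDH is then assayed in the stained cells, as it lowers their maximal activity even after thorough washing and with an artificial electron carrier. Those experiments call for matrix-targeted GFP. Your coverslips supply only volumes, so the dye suits the job.

1. Load and wash all coverslips alike, so that handling is matched between groups.
2. Keep MitoTracker Green for the whole series, because labels need not give equal values. GFP, for instance, gives higher volume densities than MitoTracker Red.
3. Choose evenly labelled cells, since thresholding can miss dim parts of a network.
4. Image each cell in 0.5 µm slices through its full depth, so that all its mitochondria are counted.
5. Deconvolve to reduce blur, then threshold to separate mitochondria from background.
6. Divide mitochondrial volume by cell volume, which allows for any change in cell size.
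7. Summarise these fractions by independent culture, since cells sharing a coverslip are not independent replicates, and compare treated cultures with controls.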